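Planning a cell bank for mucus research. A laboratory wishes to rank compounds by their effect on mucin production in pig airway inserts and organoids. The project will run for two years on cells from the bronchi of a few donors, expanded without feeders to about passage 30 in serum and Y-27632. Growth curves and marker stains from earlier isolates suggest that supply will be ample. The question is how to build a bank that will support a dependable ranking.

A ranking requires cultures that survive long enough to make mucins, and this depends chiefly on oxygen during expansion. A bank grown to late passage in ambient air yields inserts and organoids that nearly always collapse, regardless of the oxygen supplied afterward. Growth curves and marker stains do not reveal the defect, whose mechanism is unknown.

The bank should therefore be grown at 2% O₂ from isolation onward, on collagen I with 10 µM Y-27632, and vials should be frozen periodically. For assays, inserts receive 200,000 cells/cm² and are airlifted once confluent. Both inserts and organoids are differentiated under ambient oxygen in the continued presence of the inhibitor.

Support for this practice comes from a single laboratory, and late cultures vary. Each donor should accordingly be piloted at the screening passage for three weeks or more, with and without inhibitor, recording resistance and staining separately for mucins and cilia. Even good late cultures differentiate less than early ones, so the mucin signal must prove large enough to distinguish compounds before ranking begins.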